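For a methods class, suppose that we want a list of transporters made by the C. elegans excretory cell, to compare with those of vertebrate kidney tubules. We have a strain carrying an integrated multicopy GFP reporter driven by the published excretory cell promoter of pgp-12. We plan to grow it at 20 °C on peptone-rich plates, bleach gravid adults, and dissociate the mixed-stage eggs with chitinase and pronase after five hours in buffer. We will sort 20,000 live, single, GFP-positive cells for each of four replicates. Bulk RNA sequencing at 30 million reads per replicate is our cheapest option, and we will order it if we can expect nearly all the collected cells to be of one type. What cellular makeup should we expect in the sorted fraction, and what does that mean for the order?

We would get a nearly pure fraction if GFP marked only the excretory cell in the material we dissociate. But this promoter's reputation for specificity comes from animals with a recognizable canal, and we are sorting young embryos.

Eggs inside gravid adults are mostly up to about 150 minutes old, so another 300 minutes puts them at roughly 300 to 450 minutes. The excretory cell is born near the start of that window. A transporter promoter may barely be active then, and GFP needs time to mature. Some older, retained eggs could supply bright cells, but we cannot count on them dominating.

Could the strain protect us? Integration prevents mosaic loss, but a multicopy promoter fragment could still be active in other embryonic lineages. Could the gates? They remove most dead cells and clumps, and a second fluorescence channel helps reject autofluorescent gut, but a different cell making real GFP passes them all.

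Rarity makes this serious. We have at most one excretory cell among roughly 550, so just two other equally green cells per embryo would leave us with 1/(1 + 2), or one third, purity. More reads or replicates would only measure that mixture more precisely, and gut or neuronal transporters would enter our kidney comparison under the wrong name.

We should therefore expect a mixture of cell types, with excretory cells enriched but possibly a minority. Off-target expression is an inferred risk and we cannot predict the proportions, but we can be fairly confident that our condition for ordering bulk has not been met. We should order single-cell sequencing of the sorted fraction and build the list from the excretory cluster, identifying it by several endogenous markers rather than by GFP alone.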